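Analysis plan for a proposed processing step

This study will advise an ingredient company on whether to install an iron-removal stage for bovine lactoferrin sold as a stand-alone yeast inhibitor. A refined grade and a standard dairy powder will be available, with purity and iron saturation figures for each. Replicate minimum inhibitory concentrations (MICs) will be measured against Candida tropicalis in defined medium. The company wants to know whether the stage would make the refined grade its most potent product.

The usual analysis would relate MIC to empty iron sites across the products and extrapolate to iron-free protein. This credits iron with every difference between them. Loading active powder to about 70% saturation does remove its measurable activity, yet a highly pure product can gain only modestly from depletion and remain about eightfold weaker than identically treated powder. The reason is unknown, and few products have been examined, so these lots will be compared directly.

The untreated products will first be assayed side by side. If their MICs are measurable and agree within replicate variation, we will record the lots and report that there is no gap for iron removal to close.

If they clearly differ, each will be split into untreated, depleted and loaded portions. Depletion will consist of 24 hours of dialysis against pH 3 citrate and another 24 against water. Loading will use ferric nitrilotriacetate at two irons per protein for 1 hour at pH 7.4, followed by 48 hours of dialysis against water.

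Every MIC will be based on protein measured after treatment, so that dilution is not mistaken for weakening. Iron will be determined by ICP-MS, with fractional saturation calculated as moles of iron divided by twice the moles of protein. The six preparations will then be tested in the same run.

The iron effect will be read from MIC ratios within each product. The source effect will be the ratio between the two depleted preparations, once their saturations are confirmed to be similarly low. A gap that closes through improvement of the weaker product will point to iron, whereas one that closes because the stronger deteriorates will not. A persisting gap will be reported as another product difference of unidentified cause.

We will recommend the stage for this purpose only if depletion improves the refined grade beyond replicate variation and brings it at least level with the powder. Otherwise we will recommend the existing lot with the lower MIC.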